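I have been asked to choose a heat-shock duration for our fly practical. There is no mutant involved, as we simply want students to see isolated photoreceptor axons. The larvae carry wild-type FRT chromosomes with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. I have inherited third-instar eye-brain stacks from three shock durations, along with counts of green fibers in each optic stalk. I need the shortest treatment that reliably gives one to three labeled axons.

One green bundle should be there without any clones, because Bolwig's nerve expresses GFP in this system despite Tub-Gal80. If I trust the stalk counts, a shock that induces nothing could look ideal.

I therefore need to rescore. In each stack I will first locate the nerve, which comes from near the mouth hooks, crosses the disc and runs down the stalk to the larval optic neuropil. It has no cell bodies in the disc, and it stays out of my tally. If it is absent, I will check the dissection, imaging depth, driver and reporter.

Any other fiber counts only if I can connect it to a green disc cell, so I need the complete disc, stalk and lobe. Discs without labeled cells must score zero. A lone nerve gives me no reason to doubt Gal80, though a fully green photoreceptor field would.

Support for this pattern is thin and qualitative. I will image unshocked larvae of the full genotype to verify it, then choose the duration from the corrected counts.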